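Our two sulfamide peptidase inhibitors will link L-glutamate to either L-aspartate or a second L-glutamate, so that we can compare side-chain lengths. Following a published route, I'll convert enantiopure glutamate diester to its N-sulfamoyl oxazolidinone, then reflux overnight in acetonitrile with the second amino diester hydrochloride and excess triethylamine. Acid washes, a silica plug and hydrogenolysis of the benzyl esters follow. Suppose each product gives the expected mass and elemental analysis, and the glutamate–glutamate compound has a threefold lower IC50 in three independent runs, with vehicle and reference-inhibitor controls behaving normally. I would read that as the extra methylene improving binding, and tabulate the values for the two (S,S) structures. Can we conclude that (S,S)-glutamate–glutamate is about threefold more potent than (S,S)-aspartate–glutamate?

Let's see what could give a threefold difference besides the methylene. Three independent runs with well-behaved controls make assay drift unlikely. The expected mass and elemental analysis argue against leftover benzyl esters, or enough salt and water to cause a threefold weighing error. But both analyses are blind to stereochemistry, so the (S,S) labels rest entirely on the starting materials surviving the route unchanged.

Would they? The acid washes and hydrogenolysis are mild at those centres. Overnight reflux with excess triethylamine in acetonitrile is harder to dismiss. Each stereocentre has a proton next to an ester and a nitrogen that becomes sulfamoylated, and the activated glutamate spends hours in hot base. Epimerization is a real possibility there, and a silica plug is unlikely to remove a closely related diastereomer. A published route doesn't establish the configuration of these particular batches.

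You might hope that any scrambling would affect both compounds equally, since they share the glutamate reagent. But the second partner differs. Aspartate has its side-chain ester closer to the stereocentre and is generally more prone to racemization, and the two couplings may proceed at different rates. Even equal scrambling needn't cancel, because the two ends of glutamate–glutamate are interchangeable. Its two singly inverted forms are the same meso compound, which still offers an L-glutamate to the enzyme, whereas aspartate–glutamate loses its only L-glutamate if that centre inverts.

Could this be large enough? If the other isomers were inactive, full scrambling of one centre would shift the IC50 twofold, and of both centres fourfold. A little epimerization would matter much less, unless an epimer were the stronger inhibitor. We don't know that any has occurred, but the possible error is as large as your effect.

So for now you could conclude only that one preparation is threefold more potent. Before tabulating (S,S) values, establish each product's stereoisomer composition by chiral HPLC, using deliberately prepared isomer mixtures to demonstrate resolution. If both are essentially pure (S,S), your comparison stands; otherwise, isolate those isomers and reassay them.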